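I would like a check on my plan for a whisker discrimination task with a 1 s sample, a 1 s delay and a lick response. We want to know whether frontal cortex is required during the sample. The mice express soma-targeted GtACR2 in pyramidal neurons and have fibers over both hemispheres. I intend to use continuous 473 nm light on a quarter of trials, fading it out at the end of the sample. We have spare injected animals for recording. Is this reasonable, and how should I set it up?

**Best answer:** Your plan is the standard one, and it suits your preparation.

There is a similar experiment in which timing needs extra suspicion. When cortex is silenced by exciting GABAergic neurons through ChrimsonR, fast pulse trains can leave inhibition that lasts far longer than channel or synaptic decay times suggest. A disrupted delay then looks like a sample effect, so one searches for the lowest effective rate, starting near 10 Hz.

You have put an inhibitory channel in the pyramidal neurons themselves. You are not driving an interneuron population, so that rate advice does not apply. Brief, widely spaced pulses would probably let your cells fire in the gaps. Go ahead with continuous light:

1. Measure power at the patch cable tip so that you can reproduce it each session.
2. Record from your spare mice while they are awake, at the same expression time as the behavioral group. Collect baseline, illumination and recovery periods at several powers.
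3. Calculate suppression as 1 − (firing in light / baseline firing). Take the lowest power that nearly abolishes firing, which limits heating and spread.
4. Fade the light over roughly the last 100–200 ms of the sample to reduce rebound. In the same recordings, make the routine checks for spikes at light onset and a prompt return to baseline. End the ramp a little earlier if necessary.
5. Randomize the lit trials, present a masking light on every trial, and include some illumination between trials, which should leave choices unchanged.
6. Run opsin-free mice under identical conditions. Calculate each animal's difference in accuracy between lit and unlit trials, then compare the groups.

A deficit confined to the opsin group supports a role for this area during the sample.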